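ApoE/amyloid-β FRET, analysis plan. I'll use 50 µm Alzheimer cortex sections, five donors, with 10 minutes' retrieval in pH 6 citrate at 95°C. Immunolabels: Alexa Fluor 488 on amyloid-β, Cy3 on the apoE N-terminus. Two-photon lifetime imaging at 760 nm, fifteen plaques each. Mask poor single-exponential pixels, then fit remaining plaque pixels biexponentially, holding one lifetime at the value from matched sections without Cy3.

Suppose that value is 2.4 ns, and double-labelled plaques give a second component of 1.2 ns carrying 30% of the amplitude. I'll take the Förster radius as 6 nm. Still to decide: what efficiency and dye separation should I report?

Let's start with what the detector sees: arrival times for every photon in the donor channel, whatever emitted it. Aged cortex contains lipofuscin and other short-lived fluorescence excited at 760 nm, so could we get this result without transfer?

Our short component supplies 0.3 × 1.2 out of a total of 2.04, or about 18% of the photons. Background that large should also appear in the matched sections without Cy3, which share the tissue, retrieval and plaques. Masking should remove the worst granules too. Fitting those controls identically will confirm this, but autofluorescence is an unlikely explanation for a component specific to double labelling. Directly excited Cy3 would escape that control, although an ordinary donor bandpass near 515 nm admits very little of its emission.

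We should also consider the mask, since real FRET makes decays non-single-exponential. Lifetimes only twofold apart look fairly close to one exponential at typical pixel counts, so masking is more likely to bias the 30% somewhat than to create the 1.2 ns component.

For the quenched population, we get E = 1 − 1.2/2.4 = 0.50. Then r = R₀(1/E − 1)^(1/6) gives 6 nm. We should report 50% efficiency and an apparent dye separation of about 6 nm, with roughly 30% of donors in the retained pixels undergoing transfer. The 15% obtained from the amplitude-weighted lifetime includes unquenched donors and should not be converted to distance. Because the dyes sit at multiple positions on antibodies, 6 nm is an effective dye spacing, not the distance between the epitopes.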